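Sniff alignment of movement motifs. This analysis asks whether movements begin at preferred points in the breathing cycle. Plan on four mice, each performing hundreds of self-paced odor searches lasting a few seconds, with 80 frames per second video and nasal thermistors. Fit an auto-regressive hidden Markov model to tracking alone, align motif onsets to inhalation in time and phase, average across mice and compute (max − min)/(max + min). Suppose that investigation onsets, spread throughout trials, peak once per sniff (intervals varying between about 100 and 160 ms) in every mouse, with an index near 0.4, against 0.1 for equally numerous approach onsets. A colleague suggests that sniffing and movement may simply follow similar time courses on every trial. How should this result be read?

I first want to know what a shared trial time course would require. Slow, parallel changes in sniff rate and movement could create a broad association, but a peak within each sniff needs individual inhalations and onsets to recur at matching times across trials, to within a few tens of milliseconds. With intervals wandering between 100 and 160 ms, breathing should lose alignment with trial start within a few cycles. These searches are self-paced, last seconds and contain onsets throughout, so I expect that contribution to be small.

Next I ask whether approach is a fair comparison. A max-minus-min index is biased upward by counting noise, but equal event counts make that bias similar. The motifs might occur at different sniff rates, or approach onsets might be timed less sharply, which could affect the size of the contrast. Neither would create a once-per-sniff investigation peak in every mouse. The model never sees breathing, and the video provides roughly 8 to 13 frames per cycle, enough to resolve the peak.

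I read this as real, cycle-by-cycle coupling of investigation onsets to breathing, with approach showing little modulation. Pairing each trial's movements with another trial's sniffing from the same mouse should flatten the peak and answer the colleague directly. The result leaves open whether breathing drives movement or both follow a common rhythm.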